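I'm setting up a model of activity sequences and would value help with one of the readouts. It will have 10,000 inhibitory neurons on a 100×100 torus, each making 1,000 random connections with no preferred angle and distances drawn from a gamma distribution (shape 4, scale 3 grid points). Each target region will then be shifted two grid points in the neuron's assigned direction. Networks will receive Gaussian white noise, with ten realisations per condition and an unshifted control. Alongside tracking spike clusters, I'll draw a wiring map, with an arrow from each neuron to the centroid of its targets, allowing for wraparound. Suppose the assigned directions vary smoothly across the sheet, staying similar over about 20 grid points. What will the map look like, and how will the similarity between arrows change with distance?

I can treat each arrow as the imposed shift plus the sampling error in the centroid. My first concern is that two grid points looks small against connections averaging twelve in length. The gamma distribution has mean 12 and variance 36, so the mean squared distance is 180, or 90 per axis. Averaging 1,000 targets leaves an error of about 0.3 grid points per axis. Against a shift of two, that is an angular error of roughly nine degrees. Noise would rival the shift only with a few dozen connections per neuron.

Next I wonder whether this error cancels in comparisons. It is independent between neurons, so it doesn't cancel within a pair, but neither does it create spatial correlation, even where target regions overlap. It merely reduces the average cosine between arrows by about 2%. The unshifted control has the same centroid error, although its arrows would look misleadingly substantial if normalised, so I would draw both maps at the same scale.

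Wraparound could bias a centroid if many targets lay more than half a sheet away. Only roughly one connection in 10,000 or fewer reaches that far, so shortest wrapped displacements will work well. The white-noise drive doesn't enter this map, since it depends only on wiring.

I expect a smooth field of arrows about two grid points long, closely following the assigned directions, with slight jitter and coherent patches roughly 20 grid points across. Mean cosine similarity should start near 0.95 or a little higher for neighbours, then decline over about 20 grid points, tracing the assigned field's own curve at about 98% of its height. At long distances it should approach zero, provided there is no overall preferred direction, with some wobble because the sheet holds relatively few patches. The control should show randomly oriented arrows about 0.4 grid points long, with similarity near zero at every nonzero separation.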